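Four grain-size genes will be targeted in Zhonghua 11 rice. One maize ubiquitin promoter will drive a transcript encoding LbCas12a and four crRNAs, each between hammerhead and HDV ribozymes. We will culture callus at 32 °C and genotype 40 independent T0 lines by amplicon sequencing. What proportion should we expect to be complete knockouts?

This design merges two jobs into one unit, using parts that are each well regarded. Good parts don't guarantee a good assembly, so a forecast has to rest on how that exact arrangement performs.

Here the nuclease and guides share a transcript. In rice, expect roughly half of such lines or fewer to be edited at all four sites, even counting monoallelic edits. Complete knockouts may be scarcer, so counting on most of the 40 could leave you short.

Individual ribozymes don't suffice alone, and neither does moving a compact array to its own promoter, although Cas12a can process it. For reasons not established, near-complete biallelic editing takes both features. Keep your four ribozyme-flanked units and move them into a separate maize ubiquitin cassette. Experience elsewhere is mixed, so test both layouts with identical spacers, at least 30 lines apiece, and rank them by the fraction biallelic everywhere.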